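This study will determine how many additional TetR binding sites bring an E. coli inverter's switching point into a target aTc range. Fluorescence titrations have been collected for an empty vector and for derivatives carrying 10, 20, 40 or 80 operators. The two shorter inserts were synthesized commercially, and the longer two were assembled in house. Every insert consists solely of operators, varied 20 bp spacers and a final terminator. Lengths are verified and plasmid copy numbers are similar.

We will analyze all constructs as one series. Separate series would be needed if some operators lay within promoters, where they sequester TetR less effectively. All these inserts share one bare architecture, whatever their source, so site count is an appropriate predictor.

We will fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Omitting nearly flat curves, we will plot K against operators per plasmid × copy number and select the shortest array that meets the target with adequate fold induction.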